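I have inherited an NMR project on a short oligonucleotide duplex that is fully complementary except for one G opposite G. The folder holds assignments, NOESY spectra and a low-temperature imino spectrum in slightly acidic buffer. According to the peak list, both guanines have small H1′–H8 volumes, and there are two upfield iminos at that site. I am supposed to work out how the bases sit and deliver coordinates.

Those volumes tempt me to restrain both bases as anti. By the r⁻⁶ rule, syn at 2.5 Å should beat anti at 3.7 Å about tenfold. But opposed guanines often trade syn and anti roles, and the resulting broadening can flatten the very peak I would rely on. I cannot count bonds from iminos either. Cold acid can preserve an exposed one, and one bonded to a carbonyl also appears upfield.

My starting sketch will therefore be an exchanging Hoogsteen pair. The anti base donates its imino to O6 and its amino to N7 of the syn base, whose own imino faces solvent.

First I'll inspect the spectra for broad aromatic lines, smeared cross peaks and extra iminos from adjacent pairs. Nothing broadened becomes a distance. If the flanks are symmetric, each mismatch imino reports a state shared by both residues. If they aren't, one orientation may dominate.

What I need most is another sample, with N1-methylguanosine at one mismatch position. Blocking imino donation should hold that base in the syn role. My fallback is 8-bromoguanosine. I'll run an aromatic carbon–proton correlation and look for C8 about 4 ppm downfield of the helical anti guanines, then for an H1′–H8 NOE nearly matching cytosine H5–H6. In RNA, an ordinary C1′ shift won't count against syn.

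Could the methyl create what I find? It could, and the precedent covers only a few short duplexes around pH 5.4. I'll overlay the imino spectra, expecting to lose the syn signal with little movement elsewhere. If many peaks move, I can't assume the analogue represents the parent.

If it passes, I'll build the two orientations separately. For RNA, the syn residue may have trans α and γ with a C3′-endo sugar. I won't borrow the short C1′–C1′ separation of purine–pyrimidine Hoogsteen pairs.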